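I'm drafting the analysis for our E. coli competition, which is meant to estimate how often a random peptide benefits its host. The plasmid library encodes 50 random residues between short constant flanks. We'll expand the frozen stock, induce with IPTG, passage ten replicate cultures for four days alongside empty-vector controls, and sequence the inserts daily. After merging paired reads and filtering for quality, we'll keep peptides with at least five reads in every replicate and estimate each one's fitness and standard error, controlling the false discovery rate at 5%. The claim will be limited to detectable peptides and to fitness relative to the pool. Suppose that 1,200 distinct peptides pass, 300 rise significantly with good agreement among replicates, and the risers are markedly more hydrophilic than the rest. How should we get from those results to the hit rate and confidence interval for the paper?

Dividing 300 by 1,200 gives 25%, with a binomial interval of roughly 23% to 28%, but that assumes the 1,200 sequences represent independently drawn peptides. Nothing in your pipeline establishes this yet.

An abundant insert will generate many reads with single errors from PCR or sequencing. Merging and quality filtering remove some, but a PCR error can be read with perfect quality. With enough depth, the same errors recur in every replicate and clear a threshold of five reads. Each variant that changes an amino acid then counts as a new peptide whose trajectory follows its parent's. A few successful clones could thus supply hundreds of apparent hits, especially since rising abundance lifts more of their variants over the threshold.

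Agreement among replicates argues against drift, but error variants would agree just as well. False discovery control does not help, because their counts really are rising. Nor is the hydrophilicity independent support, since a few hydrophilic parents would pass that property to all their variants. I am less concerned about undetected peptides or the pool's shifting mean fitness, because you have explicitly limited the claim on both counts.

Fortunately, the two situations are easy to distinguish. Independent random inserts of 150 bases should differ at most positions, whereas error variants will differ at one or a few. I am confident that near-identical sequences should not count as separate trials, although I cannot tell how many you will have.

I would cluster the nucleotide reads across all samples, excluding the constant flanks, and combine each family's counts under its founding sequence. Then apply the abundance filter, refit fitness and repeat the false discovery correction. Report the number of rising families divided by the number tested, with a Wilson 95% interval, and redo the hydrophilicity comparison with one sequence per family. Describe this as the fraction of detectable clones significantly enriched relative to the pool, since shared starting clones can also carry host mutations into every replicate. If almost nothing merges, your 25% will stand.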